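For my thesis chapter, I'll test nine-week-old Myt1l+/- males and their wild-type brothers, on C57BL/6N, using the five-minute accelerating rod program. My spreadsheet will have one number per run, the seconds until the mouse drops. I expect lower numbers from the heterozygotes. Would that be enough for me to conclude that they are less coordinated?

Time to fall includes whatever happens after a mouse first clings through a full turn. These heterozygotes fall early without detectably earlier first rotations, so my single number wouldn't establish poor coordination, and stopping at that turn would miss the difference.

I'll log the first rotation, continue to a fall or 300 seconds, and count turns, using the end time twice if there are none. Comparing both times will show when the groups separate. Before saying why, I'll compare males of similar weight, then test grip and beam walking if the gap remains.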